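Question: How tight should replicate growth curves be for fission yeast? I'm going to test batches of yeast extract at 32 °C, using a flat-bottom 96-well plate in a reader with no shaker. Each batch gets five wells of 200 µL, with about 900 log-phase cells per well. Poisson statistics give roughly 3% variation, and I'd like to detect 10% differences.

Best answer: That calculation assumes the instrument registers every cell equally. Yours looks through part of a floor on which scattered founders will grow without mixing, and whenever that happens, their distribution becomes another source of error.

Budding yeast seeded this thinly form separate microcolonies and give mismatched curves. Fission yeast also sink and divide in place, so I suspect your spread will exceed the estimate, perhaps enough to hide a poor batch or condemn a good one.

Aim for a complete carpet of cells, which is what brings static replicates together. Borrow the budding yeast starting point, a cuvette OD600 near 0.01 in 200 µL, and test it alongside your planned inoculum, 0.005 and 0.02, using at least four wells each. Check for separate colonies after a day or so, and choose the thinnest start with a uniform lawn and overlapping traces.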